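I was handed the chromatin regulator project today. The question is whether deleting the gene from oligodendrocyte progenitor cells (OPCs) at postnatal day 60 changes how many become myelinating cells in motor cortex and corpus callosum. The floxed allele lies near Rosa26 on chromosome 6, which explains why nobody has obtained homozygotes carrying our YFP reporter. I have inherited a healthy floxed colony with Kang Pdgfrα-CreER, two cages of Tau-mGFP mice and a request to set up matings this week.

A quick result from those matings could count green tissue as new myelin with no assurance that it came from OPCs. Kang's specificity with Rosa26-YFP doesn't guarantee specificity elsewhere. With Tau-mGFP, labeling can be widespread at one week and at one month, and dropping to one injection is unlikely to rescue it. Neuronal recombination might explain this, but that is untested.

So I need Rivers Pdgfrα-CreERT2 for tracing. The warning rests on little evidence, and I want to see resolvable cells myself, so I'll pilot at days 7 and 30 with vehicle and Cre-negative controls.

I should expect green OPCs too. I'll score PDGFRα-positive cells as progenitors, negative cells without internodes as premyelinating, and cells with internodes as myelinating. Both genotypes must show similar OPC labeling before I compare fates.

What does Rivers cost me? It reaches only about half of OPCs, so I must measure deletion separately and distrust a null result. I'll keep the Kang colony free of Tau-mGFP, give it EdU water (0.2 mg/mL) from day 7 for about 24 days, and confirm using EdU-positive, CC1-positive cell density.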